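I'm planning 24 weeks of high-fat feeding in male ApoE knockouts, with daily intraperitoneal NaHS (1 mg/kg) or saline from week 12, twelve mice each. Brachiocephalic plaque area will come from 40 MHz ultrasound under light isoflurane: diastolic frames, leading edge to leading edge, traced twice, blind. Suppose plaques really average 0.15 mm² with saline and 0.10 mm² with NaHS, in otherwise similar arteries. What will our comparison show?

I'll start by comparing the plaque with the beam. At 40 MHz, resolution is roughly 40 µm axially and 80 to 100 µm laterally. If a lesion extends about 1 mm in the image, areas of 0.15 and 0.10 mm² imply thicknesses of about 150 and 100 µm. Both are resolvable, and an edge can be located more precisely than two neighbouring echoes can be separated. Resolution would become a serious obstacle if the lesions were only a few tens of micrometres thick.

Next I wonder about the media being included in the trace. Roughly 30 to 50 µm of smooth muscle along that length adds 0.03 to 0.05 mm². Because the arteries are otherwise similar, both groups gain about the same amount, giving perhaps 0.19 and 0.14 mm². The percentage reduction shrinks, but the absolute gap survives. To erase it, the treated media would have to be about twice as thick, contrary to the premise.

Then I set that gap against scatter. Assuming a combined biological and tracing standard deviation of roughly 0.03 to 0.04 mm², twelve mice per group gives a standard error for the difference near 0.015 mm². The effect is about three times that.

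I expect the comparison to show smaller plaques with NaHS, by about 0.05 mm², and probably to reach statistical significance. Absolute areas may run somewhat high, so the apparent reduction may be nearer a quarter than the true third, but the conclusion should be right.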